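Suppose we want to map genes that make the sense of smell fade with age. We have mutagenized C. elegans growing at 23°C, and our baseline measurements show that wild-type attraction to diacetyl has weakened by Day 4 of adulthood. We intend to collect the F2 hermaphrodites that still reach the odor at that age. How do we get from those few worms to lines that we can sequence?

By Day 4, hermaphrodites have spent nearly all their own sperm, and you cannot map a line that leaves no descendants. Young males supply sperm, but you can recover more offspring if the mothers also had a brief, earlier exposure to FUdR, the drug normally used to block progeny. Give 25 µM from 48 to 72 hours after egg preparation, then wash the worms onto drug-free plates. Select at 144 hours and add unmutagenized Day 1 males. The evidence is limited, so first compare broods from mated wild type with and without the pulse.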